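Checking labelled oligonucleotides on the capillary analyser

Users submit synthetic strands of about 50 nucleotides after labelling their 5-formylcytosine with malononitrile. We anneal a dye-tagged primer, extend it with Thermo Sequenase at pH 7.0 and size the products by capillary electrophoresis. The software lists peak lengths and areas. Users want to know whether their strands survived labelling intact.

A quick report would count short peaks near the adduct as broken template, when intact strands can give them too. The polymerase puts either A or G opposite the adduct and pauses after A.

1. Make the mix with dATP at 37.5 µM, dGTP at 150 µM, and dCTP and dTTP at 75 µM each. This matters most, because it steers insertion towards G. Boosting dATP because the adduct reads as T would enlarge the short peaks.
2. Hold 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL at 60 °C for two hours, since insertion at the adduct is slow.
3. Extend an unmodified strand alongside to reveal unrelated stops.
4. If short peaks persist, reduce dATP relative to dGTP again. Peaks that give way to full-length product indicate pausing, while new stops may indicate too little dATP.
5. Check the template by mass spectrometry before reporting breakage, because some pausing can remain. These conditions have only limited, qualitative support, so do not convert peak areas into a percentage of damaged strands.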